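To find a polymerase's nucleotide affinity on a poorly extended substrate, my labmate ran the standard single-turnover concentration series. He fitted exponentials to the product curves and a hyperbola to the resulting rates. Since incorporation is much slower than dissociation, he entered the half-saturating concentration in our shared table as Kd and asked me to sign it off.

I would relabel the entry Km. Slow chemistry and a good fit still allow half-saturation at around four to thirteen times the net Kd. Weak binding of an additional, rate-enhancing nucleotide is a possible cause, though its generality is unknown.

To establish affinity, he should follow enzyme closure with a validated fluorescent reporter, titrating from well under half-saturation on dideoxy-blocked DNA. Stopped-flow runs on blocked and extendable DNA will reveal whether blocking matters. He should then require a single kinetic model to explain both binding and product formation.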